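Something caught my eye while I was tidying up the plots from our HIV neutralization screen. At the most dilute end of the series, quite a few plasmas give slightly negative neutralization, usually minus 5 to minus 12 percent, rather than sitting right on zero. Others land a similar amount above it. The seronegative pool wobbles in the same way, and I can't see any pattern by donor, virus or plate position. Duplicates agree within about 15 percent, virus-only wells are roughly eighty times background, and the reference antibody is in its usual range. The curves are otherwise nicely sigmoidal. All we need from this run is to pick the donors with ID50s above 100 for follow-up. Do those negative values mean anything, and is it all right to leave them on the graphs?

Those negative values are ordinary assay noise, and it's fine to leave them on the graphs. Once a plasma is diluted past any effect, its wells are effectively virus-only wells, so about half will read a little brighter than the control average and come out negative. Scatter on both sides of zero, with the same wobble in the seronegative pool, is just what you'd expect with duplicates agreeing within 15 percent. Real enhancement would show up as a reproducible, dilution-dependent dip for particular plasmas.

Your controls look good, and this much scatter at the bottom of a curve has little effect on where it crosses 50 percent, so there's no need to repeat the run.

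1. Keep the values as measured for plotting and fitting, since setting negatives to zero biases the baseline upward.
2. Start the y-axis at about minus 20 percent, with reference lines at zero and 50.
3. Calculate ID50s as usual and pick the donors above 100. If you have room, include those just below it, since an ID50 of 90 isn't meaningfully different from 110.

If anyone is likely to ask, the legend can say, "Values slightly below zero reflect normal variation around the virus-only control."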